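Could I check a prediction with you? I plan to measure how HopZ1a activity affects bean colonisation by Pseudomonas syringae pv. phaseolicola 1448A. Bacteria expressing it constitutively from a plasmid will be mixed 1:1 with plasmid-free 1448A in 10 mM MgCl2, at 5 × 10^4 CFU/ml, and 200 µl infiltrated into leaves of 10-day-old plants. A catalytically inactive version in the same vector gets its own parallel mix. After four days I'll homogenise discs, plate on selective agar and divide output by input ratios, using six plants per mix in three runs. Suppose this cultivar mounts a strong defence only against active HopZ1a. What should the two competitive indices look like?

Each index compares the plasmid carrier with plasmid-free 1448A in the same leaf, so it depends on whether the defence falls mainly on the bacteria that provoke it. My first thought is that it could also hit their neighbours. If both strains were held back equally, the ratio would stay near 1 despite a strong response.

For that to happen, the two would have to share plant cells or sit very close together. At 5 × 10^4 CFU/ml, with roughly 10 µl entering each square centimetre of leaf, you deliver about 500 bacteria among something like hundreds of thousands of plant cells. The founders will typically be many cells apart and will grow as separate microcolonies. The strongest defence is local to cells that receive the effector, so most plasmid-free colonies should escape it, and any weaker leaf-wide response would act on both strains. That separation also stops the plasmid-free bacteria from rescuing the carriers by suppressing defence. Interference would matter with a much denser inoculum, but your dose avoids it.

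Over four days, then, 1448A should multiply by several orders of magnitude in a susceptible bean, while bacteria delivering active HopZ1a fall well behind. Those delivering the inactive protein provoke no such defence and should keep pace. Any cost of carrying the vector or making the protein will show up in that parallel mix, which gives you the right baseline. I'd compare the two sets of indices on a log scale, accounting for run.

With the carrier as the numerator, I expect an index well below 1 for active HopZ1a, roughly 0.01 to 0.1 depending on the strength of the defence, and an index close to 1 for the inactive version.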